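Dear student,

A cell biologist would naturally assume that if a "lipid-binding mutant" falls off a membrane, lipids were holding it there. But the standard double mutant of the scaffold TKS5 also loses its association with a membrane protein, and that accounts for most of the effect.

Likewise, a mutation that stops a horse virus's Rev protein from clustering also hinders its arrival in the nucleus. Its job of exporting RNA then fails even for messages that need little clustering. Each experiment breaks two things and blames one.

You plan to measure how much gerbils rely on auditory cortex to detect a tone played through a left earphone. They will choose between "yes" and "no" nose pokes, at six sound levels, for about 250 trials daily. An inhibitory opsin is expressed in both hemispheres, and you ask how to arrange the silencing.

You too would be switching off a part that may have another duty. Hearing the tone is your intended target, as lipid binding and clustering were theirs. The unintended casualty could be an even-handed decision. In mice detecting touch, contralateral silencing can promote "no" and ipsilateral silencing "yes", probably by unbalancing competing circuits. Comparing the sides would then overstate the need for cortex. Findings vary among labs, and each ear feeds both hemispheres, so you must find out whether gerbils behave this way.

The protein workers can choose cleaner mutants, whereas you should try to cancel the side effect. Silence right, left and both cortices, starting at perhaps 30 trials each daily, with equal light per site. Include silent trials throughout, and judge every condition against laser-off performance. Verify that any opposing false-alarm shifts disappear bilaterally, then estimate the auditory contribution from the bilateral drop in sensitivity.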